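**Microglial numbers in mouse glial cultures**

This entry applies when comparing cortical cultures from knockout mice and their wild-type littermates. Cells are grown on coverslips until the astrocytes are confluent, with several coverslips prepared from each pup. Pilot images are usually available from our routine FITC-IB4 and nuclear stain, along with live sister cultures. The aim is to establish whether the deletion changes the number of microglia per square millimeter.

Base the comparison on Iba1. Over astrocytes, IB4 may pick out only round, activated microglia, so a genotype that changes cell shape could appear to change cell number.

1. Fix for 25 minutes in 4% paraformaldehyde, then permeabilize with 0.1% Triton X-100, because Iba1 is intracellular.
2. Block in 2% donkey serum for two hours to reduce nonspecific binding. Process both genotypes together so that staining is comparable.
3. Add rabbit anti-Iba1 overnight at 4°C. Start at 1:800 and titrate on untreated coverslips until fine processes show, since branched cells are the easiest to lose. A mouse-reactive CD11b antibody is an alternative.
4. Apply a Cy3 or Cy5 secondary for one hour and stain nuclei. To score round cells too, add FITC-IB4 in buffer containing calcium, which supports lectin binding.
5. Photograph ten or more random fields per culture at fixed settings. Do not select them by lectin signal, which would favor activated patches.
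6. Count every nucleus in an Iba1-positive body and divide by the imaged area. This step matters most, because it includes cells regardless of shape.
7. Count round, IB4-bright, Iba1-positive cells separately. Calibrate size and intensity limits on coded, hand-scored images, then lock them to prevent drift. Lowering the threshold to catch faint cells also admits astrocytes.
8. Report total density and the round count divided by the total, so that abundance and shape stay distinct. Back any activation claim with MHC II or IL-6.
9. On untreated coverslips, mark lectin-positive cells before viewing Iba1, then calculate the share detected for each shape. Sugar-competition controls cannot replace this, because they test only specificity.

The concern comes from qualitative staining in rat cultures, and its size in mouse cultures is uncertain. Accept lectin-only totals only if step 9 shows agreement.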